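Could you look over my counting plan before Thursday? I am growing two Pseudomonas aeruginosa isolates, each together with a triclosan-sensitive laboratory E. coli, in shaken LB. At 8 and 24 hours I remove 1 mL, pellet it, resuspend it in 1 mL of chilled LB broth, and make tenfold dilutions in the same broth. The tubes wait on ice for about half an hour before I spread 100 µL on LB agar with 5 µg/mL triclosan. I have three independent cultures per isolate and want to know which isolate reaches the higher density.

Your plan is suitable, and you can count these plates in the ordinary way.

Triclosan plates become misleading when P. aeruginosa has first spent time in phosphate-buffered saline (PBS). After about half an hour in that buffer, many living cells can fail to form colonies on LB-triclosan agar, and the shortfall differs between strains. Your cells are resuspended and diluted in LB broth, so they never receive that exposure. Triclosan at your dose should not by itself lower their counts appreciably.

1. Keep the tubes cold and the waiting time similar for both isolates, because cells can multiply in broth.
2. Spread several dilutions, and count plates with roughly 30 to 300 colonies.
3. Calculate CFU/mL as colonies × dilution factor ÷ 0.1 mL. Your resuspension restores the original volume, so it needs no adjustment.
4. Include a plate of E. coli alone to confirm that it is suppressed.
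5. Compare log counts between isolates at each time, treating each independent culture as one replicate.

You do not need a different agar or a recovery correction.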